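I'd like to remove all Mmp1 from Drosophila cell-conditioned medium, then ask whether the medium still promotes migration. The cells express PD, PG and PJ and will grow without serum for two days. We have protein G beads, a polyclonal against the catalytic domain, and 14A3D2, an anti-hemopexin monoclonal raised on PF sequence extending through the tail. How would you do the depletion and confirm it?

Serum antibodies competing for the beads would be the usual concern, but your medium has none.

The harder matter is that "all" covers several forms, and a selective binder can overlook some while appearing to work perfectly. In mixed rat brain cultures, the lectin IB4 lights up round microglia and can leave branched ones uncounted, so the visible subset gets taken for the population.

On blots, 14A3D2 misses PJ, and I'd expect it to leave PJ in solution too. If you both depleted and checked with it, the medium could look clean, and you might credit the remaining activity to something other than Mmp1.

Choose by aligning each protein against the entire immunogen. PD and PG are identical to PF and should react. PC also reacts, and shares about 30 residues with PF beyond the hemopexin domain. PJ lacks that probable epitope. Try the polyclonal on your beads, first using media containing tagged PF or tagged PJ, with control IgG in parallel. Blot the unbound material for the tag, and proceed only if both proteins are removed.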